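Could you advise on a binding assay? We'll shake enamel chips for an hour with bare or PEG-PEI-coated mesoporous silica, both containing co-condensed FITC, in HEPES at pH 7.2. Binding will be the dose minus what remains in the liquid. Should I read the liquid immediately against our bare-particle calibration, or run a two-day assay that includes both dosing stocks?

You're counting missing light as bound material, while modifying the source of that light. A treatment that hampers reporting will look as though it changed the process. Soil scientists meet this when sugar lowers carbon dioxide output from humus, possibly through a change of microbial fuel with no slowing of decay. For you, faint coated particles still in suspension would be scored as stuck to enamel, exaggerating adhesion.

Choose the longer assay. PEG-PEI can reduce this silica's brightness five- to twentyfold, by an uncertain mechanism, however much its positive charge suggests otherwise. Check both stocks at equal silica concentration. Then remove the chips, bring the liquids to 1 M NaOH and rock overnight. Read at 490/520 nm against a digested dilution series of the corresponding stock.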